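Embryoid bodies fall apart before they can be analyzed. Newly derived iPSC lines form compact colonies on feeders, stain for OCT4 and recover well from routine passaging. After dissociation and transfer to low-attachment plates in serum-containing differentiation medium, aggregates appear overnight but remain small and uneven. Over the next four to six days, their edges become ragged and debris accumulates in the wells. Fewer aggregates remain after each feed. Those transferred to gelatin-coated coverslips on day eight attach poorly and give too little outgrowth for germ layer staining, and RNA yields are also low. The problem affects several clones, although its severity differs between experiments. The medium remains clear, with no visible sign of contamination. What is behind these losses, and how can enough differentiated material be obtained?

The likeliest cause is cell death from dissociation, compounded by the abrupt loss of feeders and growth factors. Undersized aggregates keep shedding cells, and feeding removes more. I would make these changes, in order of priority.

1. Start with larger, uniform aggregates. Deplete feeders on gelatin for 30 minutes, then spin 3,000 to 5,000 cells per well in low-attachment U-bottom plates at 200 g for three minutes. Include 10 µM Y-27632 from an hour before harvest through the first 48 hours. Collagenase-lifted clumps are a good alternative.

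2. Soften the medium change. Aggregate in maintenance medium for two days, then shift gradually. Compare your serum with 20% KnockOut Serum Replacement, since lots vary. If the lines need doxycycline, taper it over a week.

3. Feed gently. Change half the medium every other day and transfer with wide-bore tips.

4. Plate earlier. Move aggregates on day four or five onto Matrigel, since gelatin coats glass poorly. Leave them undisturbed for 48 hours, then grow for another 10 to 14 days.

One plate comparing Y-27632 with none, and gradual with abrupt switching, should separate the main causes. Intact aggregates in spent medium reveal handling losses. Test for mycoplasma too, as it leaves medium clear.

Allow one 96-well plate per clone, pooling 30 to 50 aggregates for RNA. If they still collapse, use directed monolayer differentiation.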